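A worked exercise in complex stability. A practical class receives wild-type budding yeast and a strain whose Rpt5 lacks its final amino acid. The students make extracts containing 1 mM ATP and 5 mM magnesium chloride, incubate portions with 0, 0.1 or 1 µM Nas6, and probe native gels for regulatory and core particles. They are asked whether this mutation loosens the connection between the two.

The shortened subunit here is Rpt5, and that makes the supplied strain suitable. Single-residue deletions mislead when they are used to judge the Rpt2 tail, which reveals its smaller contribution only after all three HbYX residues are removed. In Rpt5, as in Rpt3, loss of the last residue already confers sensitivity to Nas6. The class can interpret its blots directly and needs no longer deletion.

Begin with the lane that received no Nas6, which provides each strain's own baseline. Intact proteasomes in the mutant lane are unsurprising, since a weaker connection can hold until it is challenged. Next, follow the doubly capped band across the doses, and check whether free regulatory particle rises as that band declines. Finally, confirm that the wild-type pattern stays essentially unchanged.

If the paired change occurs only in the mutant, the straightforward conclusion is correct: the mutation weakens the interface. The experiment does not supply a binding constant, nor does it distinguish active separation by Nas6 from trapping of particles that have already come apart.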